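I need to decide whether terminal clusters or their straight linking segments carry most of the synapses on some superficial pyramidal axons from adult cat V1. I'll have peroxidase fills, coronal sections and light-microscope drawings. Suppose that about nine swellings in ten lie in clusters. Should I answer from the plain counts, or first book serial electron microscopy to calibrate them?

The drawings classify things by form, so unrelated bumps can slip into the count. That would mislead me if removing them could change which side wins. On these axons, nearly half of linking swellings house mitochondria without vesicles, which is why estimating actual synapse numbers takes a factor of about 0.55 for links and about 1 for clusters.

Those nonsynaptic swellings will surely be in my drawings. But they pad the side that is already losing by nine to one, and removing them can only widen the clusters' lead. Whether all the linking swellings are synaptic or none are, I get the same answer. I'll use the plain counts, skip the booking, and report that clusters carry most of the synapses.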